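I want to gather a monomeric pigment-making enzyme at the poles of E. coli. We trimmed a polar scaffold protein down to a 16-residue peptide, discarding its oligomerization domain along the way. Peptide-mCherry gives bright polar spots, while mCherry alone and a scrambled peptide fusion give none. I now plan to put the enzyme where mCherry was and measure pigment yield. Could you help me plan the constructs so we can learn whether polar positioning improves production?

Spots like yours arise when the whole fusion binds the pole well enough to accumulate, and the tag may contribute. Weak mCherry self-association could replace the domain you removed while leaving both controls diffuse. Your monomeric enzyme would supply no pairing, so an unchanged yield might simply mean it never reached the pole.

Settle this before building the production strains. Fuse the peptide to monomeric superfolder GFP (V206K) and to two dimerizing variants (V206A and N149Y), keeping the linker and tagged end constant. Include each free tag and the full-length scaffold with the monomeric tag. With intact fusions at similar levels, score the fraction of fluorescent cells with spots, counting about 100 in each of three cultures.

If the monomeric fusion localizes, attach the enzyme directly. If only the dimerizing fusions do, with free tags diffuse, confirm that a leucine zipper rescues the monomeric fusion and carry it into your design. Compare yield against a zipper-enzyme control. If only mCherry works, the anchor remains unvalidated.

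How often mCherry misleads is unknown, so also verify the final enzyme's position before interpreting yields.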